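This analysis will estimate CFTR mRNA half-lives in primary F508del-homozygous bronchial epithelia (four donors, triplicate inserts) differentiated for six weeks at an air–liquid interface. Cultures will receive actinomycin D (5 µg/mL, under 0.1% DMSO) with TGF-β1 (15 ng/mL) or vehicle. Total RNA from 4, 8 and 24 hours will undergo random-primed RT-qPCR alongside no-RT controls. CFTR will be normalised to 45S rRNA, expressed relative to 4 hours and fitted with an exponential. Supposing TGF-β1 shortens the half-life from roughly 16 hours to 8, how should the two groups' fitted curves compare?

With 45S rRNA as the reference, the curves will not recover half-lives of 16 and 8 hours, and may look flat, rising or erratic. The reference must be changed before they are interpreted.

The 45S transcript is the ribosomal precursor, normally processed within minutes to tens of minutes. Actinomycin D at 5 µg/mL stops its synthesis, so it will be heavily depleted by 4 hours. CFTR would therefore be divided by a small, unstable remainder. Any further loss of 45S makes CFTR appear more stable, and if 45S falls faster, the ratio rises. The TGF-β1 curve might still lie lower if the reference behaves identically in both groups, but neither half-life would be trustworthy.

CFTR will instead be normalised to mature 18S rRNA, after confirming that its Ct holds steady at equal RNA input. Relative to 4 hours, vehicle cultures should then retain about 84% at 8 hours and 42% at 24 hours, against 71% and 18% with TGF-β1. On a semilogarithmic plot, the treated slope should be twice as steep. Decay constants will be compared within each of the four donors.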